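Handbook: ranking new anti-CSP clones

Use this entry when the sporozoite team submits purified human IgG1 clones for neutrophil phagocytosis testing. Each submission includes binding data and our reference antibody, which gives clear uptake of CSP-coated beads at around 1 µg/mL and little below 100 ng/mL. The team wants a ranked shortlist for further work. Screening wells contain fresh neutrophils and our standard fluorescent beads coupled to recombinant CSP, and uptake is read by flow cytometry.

1. Confirm the target before preparing dilutions. Moving to live sporozoites calls for a series centered on low ng/mL doses, because beads can greatly understate how well potent antibodies work on parasites. This screen uses the standard beads, so the established bead range is appropriate.

2. Prepare seven threefold dilutions starting at 20 µg/mL. These cover the reference antibody's active range and reach below its floor, whereas a much lower series would mostly measure background.

3. Opsonize, wash and add neutrophils as usual. Keep volumes and counts constant, since changes in handling can shift the curves.

4. Put the reference antibody, an isotype control and antibody-free wells on every plate. These reveal drift and nonspecific uptake.

5. Rank clones by background-subtracted area under the titration curve within each donor. This keeps donor differences from being mistaken for antibody differences.

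6. Send the team the leading clones, including any near ties. Beads are useful for picking strong candidates, but small gaps between clones may not carry over to other formats.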